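A bead coated with malaria surface protein needs far more antibody than a live parasite does before white cells will swallow it. The parasite's crowded, repeating coat may gather antibody better, although handling differences could contribute.

A lone subunit of the HIV envelope often fails to soak up antibodies that recognise one of its sugar sites on the virus. They may need the assembled envelope, or sugars that the manufactured subunit lacks. Each substitute makes a real activity seem smaller than it is.

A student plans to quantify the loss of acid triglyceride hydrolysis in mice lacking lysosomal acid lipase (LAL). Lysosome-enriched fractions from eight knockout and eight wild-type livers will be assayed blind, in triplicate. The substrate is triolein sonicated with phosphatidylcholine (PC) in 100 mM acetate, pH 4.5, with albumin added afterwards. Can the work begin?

Notice that the target is displayed on a stand-in surface. When the natural setting assists an interaction, a bare replacement biases the measurement downward. The cases match in pattern, though not necessarily in mechanism.

| Case | Natural setting | Substitute | Underestimated |
|---|---|---|---|
| Malaria | Parasite coat | Coated bead | Antibody potency |
| HIV | Whole envelope | Single subunit | Response to one site |
| Liver | Lysosomal lipids | PC droplet | LAL's contribution |

Because other acid lipases remain active on PC, knockouts can retain roughly all of the wild-type rate, and the student could report no defect.

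The plan needs changing first. LAL requires negatively charged phospholipids for full activity, so PC alone suits only questions about the other enzymes. The student should combine 300 µM triolein with 45 µM PC/phosphatidylinositol (3:1 molar), optionally adding 17 µM bis(monoacylglycero)phosphate. A pilot should compare both emulsions in both genotypes, with vehicle or 20 µM Lalistat 2 to block LAL. The full experiment can proceed if the charged lipids widen the gap and the inhibitor leaves knockouts nearly unchanged.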